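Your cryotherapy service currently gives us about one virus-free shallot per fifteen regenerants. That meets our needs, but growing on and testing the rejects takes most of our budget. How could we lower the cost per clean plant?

The quickest saving is to reject infected plantlets while they are still in culture, so that you only grow on likely winners. Take a leaf piece as soon as each can spare one, and test first for whichever virus most often survives treatment in your past results. Use ELISA where a good assay exists, discard positives immediately, and reserve the full RT-PCR panel for the negatives. Early tests miss some low-level infections, so retain your final test after growing on, ideally on new leaves after bulb dormancy.

Avoid pooling samples at the first screen. With fourteen in fifteen infected, almost every pool would be positive. Pooling becomes useful at confirmation, when most plants should be negative, provided the assay still detects one weak positive in the pool.

The larger potential saving comes from raising the proportion that are clean. Ask us for a pilot comparing the current method with heat treatment before excision, starting at around 36°C by day and 32°C by night for two to four weeks. Smaller tips are worth including too, because they carry less infected tissue. Both can reduce regrowth, but a tip that dies early costs little compared with a reject grown for months. Reaching one clean plant in five would cut the number you screen by two thirds. Aim for 30 to 40 regenerants per treatment to reveal a large improvement, and compare total cost per confirmed clean plant. If your cultivar tolerates heat poorly, ribavirin at about 20 to 50 mg/L in the donor medium is an alternative, although it can slow growth.

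If neither pretreatment suits and donors are plentiful, we could lengthen exposure to PVS2 vitrification solution until only about 3 to 5% of frozen tips regrow. The best timing for regrowth probably also spares infected cells, and shorter or moderately longer exposure is unlikely to clear a stubborn virus. This is unproven in shallot, so pilot a few hundred tips to check whether fewer rejects repay the extra cutting.

It also pays to screen donor bulbs and send those carrying the fewest viruses. Finally, if you need many plants of each cultivar, establish three to five confirmed clean lines and multiply those in vitro or under insect-proof mesh. Keeping a clean reserve in culture means you should only have to pay for that cultivar's clean-up once.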